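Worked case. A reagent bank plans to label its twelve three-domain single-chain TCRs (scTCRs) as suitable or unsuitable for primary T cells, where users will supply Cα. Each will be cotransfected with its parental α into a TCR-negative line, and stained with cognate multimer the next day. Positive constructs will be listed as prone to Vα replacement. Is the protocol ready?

Notice that the assay removes the alternative partners, and that its signal can arise in two ways. Uncontested binding overstates what happens amid competitors, and a shared signal cannot identify its source. Here α meets neither β nor competing Cα, and the scTCR can bind multimer by borrowing the α chain's constant domain while keeping its own Vα. Useful stocks would be mislabelled.

The protocol needs two changes. Silence each scTCR with a CDR3α point mutation, and confirm that with Cα it reaches the surface but cannot bind multimer. Binding restored by intact parental α now means Vα replacement. Then challenge that pairing with Cα and with a nonparental full-length β of another Vβ family, separately and together. Only mispairing that withstands these competitors should count against a stock. Confirm the label in primary T cells, using silenced scTCR plus Cα as background.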